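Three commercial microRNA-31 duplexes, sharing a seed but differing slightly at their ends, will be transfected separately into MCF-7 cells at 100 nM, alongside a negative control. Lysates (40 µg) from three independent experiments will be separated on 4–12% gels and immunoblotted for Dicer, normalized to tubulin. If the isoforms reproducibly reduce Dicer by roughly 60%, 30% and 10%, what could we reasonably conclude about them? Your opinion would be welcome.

A microRNA duplex is delivered in a complex with transfection reagent, after which one strand is loaded into Argonaute and guides repression. The seed supplies most of the target recognition, but the ends can influence strand selection, stability and pairing outside the seed. Isoforms with a common seed can therefore differ in activity.

Might unequal transfection produce this ranking? Packaging and uptake depend mainly on the reagent, the cells, and the size and charge of the RNA. These duplexes are nearly identical in size and charge, and enter the same cells at the same concentration. In addition, 100 nM is a high dose, usually at or near the plateau for a mimic, so modest differences in uptake should barely alter repression. Well-to-well variation would not keep giving the same order in independent experiments. Delivery is thus an unlikely explanation for a spread from 60% to 10%.

You could reasonably conclude that the isoforms differ in their ability to lower Dicer protein in MCF-7 cells, and that the shared seed does not fully determine their activity. The first is a strong repressor, the second is intermediate, and the third has little effect, since 10% is near the resolution of an immunoblot. Present the three experiments' tubulin-normalized values relative to the negative control. Whether the difference arises in Argonaute loading or in binding to the Dicer transcript is a question for follow-up work.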